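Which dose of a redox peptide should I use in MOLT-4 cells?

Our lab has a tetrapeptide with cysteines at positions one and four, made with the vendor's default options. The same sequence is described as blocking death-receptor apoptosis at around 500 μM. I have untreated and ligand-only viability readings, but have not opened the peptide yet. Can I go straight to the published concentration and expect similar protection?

No, because you may own a different compound. Default synthesis leaves free ends (H- and -OH on the certificate), so check whether the published methods specify caps (Ac- and -NH2). Short peptides with terminal cysteines can protect when capped but badly damage cells otherwise. Until you show differently, expect yours to lower viability at 500 μM and provide little rescue. Get it acetylated and amidated. Support for the toxicity is limited, so compare both forms without ligand across 10–600 μM, then test protection only at doses retaining roughly 90% of untreated viability.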